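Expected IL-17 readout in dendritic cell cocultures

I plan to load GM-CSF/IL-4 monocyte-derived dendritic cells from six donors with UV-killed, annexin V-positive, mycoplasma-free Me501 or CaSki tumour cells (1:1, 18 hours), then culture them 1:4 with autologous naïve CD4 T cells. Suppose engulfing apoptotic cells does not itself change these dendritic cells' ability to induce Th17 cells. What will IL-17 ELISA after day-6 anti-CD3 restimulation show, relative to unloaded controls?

Anti-CD3 restimulation reveals what the T cells became during coculture. Human naïve CD4 cells are difficult to polarise towards Th17, needing activation together with sustained cytokines such as IL-1β, IL-6, IL-23 and TGF-β. GM-CSF/IL-4 dendritic cells supply little of that combination without a strong stimulus.

Could the tumour material supply it independently of engulfment? Tumour lines can release IL-6 or TGF-β, but these cells are dying, so their output is limited, and those two factors alone are poor inducers of human Th17 cells. The dendritic cells would also need to make substantial IL-1β and IL-23, and the likeliest hidden trigger for that, mycoplasma, has been excluded. A tumour-specific Th17 response is therefore unlikely here.

**Expect IL-17 with either Me501-loaded or CaSki-loaded dendritic cells to be about the same as with unloaded controls**, probably low or near the detection limit. Compare the conditions within each donor, since baselines will vary, but there should be no consistent increase across the six.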